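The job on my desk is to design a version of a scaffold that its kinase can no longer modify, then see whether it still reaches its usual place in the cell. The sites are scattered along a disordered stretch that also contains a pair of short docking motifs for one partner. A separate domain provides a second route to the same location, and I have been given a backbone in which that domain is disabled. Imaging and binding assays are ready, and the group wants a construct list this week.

Replacing every site at once is tempting, but I could not interpret a failure. A partner holds more than its consensus anchor, so a nearby alanine may loosen binding whether or not phosphate ever matters there. Two slightly weakened motifs can add up to a large defect, and my backbone has nothing to compensate with.

First I need to check whether this partner recognises phosphate itself. If it does, losing binding is part of the effect I am after, and this precaution does not apply. Otherwise, I will proceed in this order.

1. I will map both complete footprints, since everything else depends on them. For DYNLL1 without a structure, I would reserve the anchor, at least five residues ahead of its start and a small margin behind it. A different partner needs boundaries of its own. Uncertain positions count as reserved.

2. My main construct will carry alanines only outside the footprints. I will not try to get around that with gentler replacements or changes to the kinase's recognition residues, which might disturb the same contacts.

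3. Reserved sites get their own constructs, individually and in combination. When testing one motif alone, I will leave the other's flanks native, or I would be measuring two defects as one.

4. I will compare binding and localisation with the parent and an anchor-disabled control. Localisation must be scored in the disabled backbone, because the second route could hide a defect. Partial binding losses count.

5. I will assay binding before and after kinase activation. If it stays level, a weak mutant probably has an altered binding surface. The support for this reasoning comes mainly from one protein pair, so I will also compare unphosphorylated wild-type and mutant fragments. Any difference there cannot come from phosphate.

If the main construct localises, I can call its missing sites dispensable for localisation, without claiming anything about the reserved ones. If localisation and binding drop together, I will not report a phosphorylation requirement without more evidence.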